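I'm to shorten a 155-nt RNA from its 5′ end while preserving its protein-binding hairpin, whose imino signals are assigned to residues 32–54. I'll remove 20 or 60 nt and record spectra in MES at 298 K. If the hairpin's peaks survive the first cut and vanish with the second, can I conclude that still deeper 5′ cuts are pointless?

I'd be stopping at a first failure, which makes me pause. Remnants can suppress a structure that the rest could form, and multidomain RNAs sometimes refold correctly after further trimming, probably because a mispairing strand is removed.

But that kind of rescue needs the wanted structure's sequence to be present still. Deleting 60 nt takes away all of residues 32–54. There would be no masked hairpin to recover, and every deeper cut would lack those residues too. Whatever else such fragments folded into, it couldn't be this hairpin.

So the ordinary conclusion holds. I'll make the two constructs, and if they come out that way, I won't order any deeper 5′ deletions.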